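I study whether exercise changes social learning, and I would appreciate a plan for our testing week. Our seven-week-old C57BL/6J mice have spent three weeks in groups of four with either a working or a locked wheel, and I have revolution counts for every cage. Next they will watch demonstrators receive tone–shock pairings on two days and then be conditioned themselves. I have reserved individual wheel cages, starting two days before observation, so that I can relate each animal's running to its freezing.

Postpone the individual cages until conditioning is over. In C57BL/6J observers, living alone from as little as a day before observation weakens subsequent fear acquisition, despite the common use of isolation to make mice more socially motivated. Separating both wheel groups would not solve this, since you would then be measuring how exercise affects newly isolated mice.

First, preserve the current groups, housed away from demonstrators, and start while they have had two to four weeks together. Give each intact group a clean cage, with its usual wheel, 24 hours beforehand.

Second, within each wheel condition, assign observers to watch paired, tone-only or unpaired sessions. Tone-only observers provide the baseline, and unpaired observers show how much freezing distress alone produces. Choose the conditioning shock in a pilot, because freezing near the ceiling would conceal an exercise effect.

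Third, give every observer five minutes in the chamber with one unsignaled priming shock of 0.5 mA for two seconds.

Fourth, run the observation. Paired sessions consist of two demonstrators receiving ten 30-second tones that end in shock, one every 120 seconds. Cagemates should wait outside the room, as distress calls alone can support learning.

Fifth, send every observer home to the same companions overnight, and repeat the session the following day.

Sixth, keep each observer by itself in a clean cage for only about 15 minutes, and then present five tones alone followed by five pairings.

Finally, divide seconds immobile by seconds scored and multiply by 100, using 30 seconds for tones alone and 28 preshock seconds for pairings. Read trials 1–6 as socially acquired fear and trials 7–10 as direct acquisition. Test the wheel-by-observation interaction, with cage as a random effect.

The housing advice rests on sparse evidence from mixed-sex, mixed-strain cages, and isolation might affect conditioning generally. You can check by testing grouped and isolated mice, each with and without observation.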